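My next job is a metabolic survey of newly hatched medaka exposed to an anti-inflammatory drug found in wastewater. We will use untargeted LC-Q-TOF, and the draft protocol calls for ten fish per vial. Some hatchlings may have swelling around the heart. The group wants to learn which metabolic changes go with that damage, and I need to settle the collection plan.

Ten per vial would defeat the question, because I couldn't assign a mixed profile to swollen or healthy fish. In 120-hour zebrafish, severely abnormal drug-exposed larvae are metabolically distinct, and one larva can yield roughly the filtered feature count of ten. That coverage result varies from lab to lab and isn't established for medaka, so I'll test it here.

I'll set aside sibling hatchlings at our sampling stage for about five individual extracts and five extracts of ten. Both kinds get a dilution series and repeated injections, with blanks alongside. Matching totals won't be enough for me. I want to see our metabolites of interest pass the filters with usable precision.

Whatever the outcome, I'll rear exposed embryos and sibling controls in separate wells, and note hatching and swelling before freezing each fish.

Should one hatchling prove sufficient, I'll rewrite the protocol for 8–12 individually scored fish per condition. Should it prove too little, I'll find the lowest number that works and pool swollen fish separately from normal ones.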